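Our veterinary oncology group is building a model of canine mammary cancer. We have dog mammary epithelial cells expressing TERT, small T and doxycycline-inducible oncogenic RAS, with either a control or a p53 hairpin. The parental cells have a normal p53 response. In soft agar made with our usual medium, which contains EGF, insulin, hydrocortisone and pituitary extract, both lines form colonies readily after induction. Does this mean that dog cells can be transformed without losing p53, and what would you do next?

Test the medium before proposing a species difference. In comparable human cells, a steady supply of EGF, insulin and hydrocortisone can permit colonies with p53 intact and conceal what knockdown does. The evidence is from one human system with tamoxifen-activated RAS, so treat this as a pilot.

First, use adherent cultures to check survival and how quickly doxycycline induces RAS without supplements. Slow induction may require different timing.

Next, wash uninduced cells and embed both lines with doxycycline in each agar layer and the overlay. Exclude the three supplements everywhere, along with pituitary extract, which could substitute for them. After three days, return to full medium plus doxycycline. Give every well the same volume every two to three days, and count after about three weeks. Include your current condition and wells without doxycycline.

Adopt the delay if it leaves few control colonies but many knockdown colonies. Extend it if controls still flourish, or check viability and reduce it if nothing grows. Separation would show that p53 limits colony formation after temporary deprivation, which may involve stress survival as well as anchorage independence.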